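A hasty reader of a PTEN blot could decide that S-nitrosocysteine barely oxidises this enzyme, since little oxidised band appears. Yet the oxidised protein is there. One antibody detects it poorly, probably because its binding site is masked. Any total can shrink this way when one form of the target escapes recognition.

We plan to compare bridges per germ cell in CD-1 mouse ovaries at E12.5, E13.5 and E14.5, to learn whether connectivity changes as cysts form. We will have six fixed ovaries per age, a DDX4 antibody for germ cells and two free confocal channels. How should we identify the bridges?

This comparison spans a target that changes form, so a selective label could turn a change of state into a change of number. The obvious choice, TEX14, would be the blot's antibody, and immature bridges its oxidised protein. Here the target has yet to arrive, so unmasking would not help, and a different marker is needed.

TEX14 labels roughly half of RacGAP-positive bridges at E12.5 and about 90% at E14.5. Requiring it, even alongside RacGAP, produces a near doubling without any gain in connectivity.

Give the free channels to RacGAP and TEX14, and use z-steps of 0.5 µm or less. With TEX14 hidden, count RacGAP rings or bars, checking that each joins two germ cells, since division remnants also stain. Divide by the germ cells in that volume. Only afterwards score TEX14, including partial labelling, and report the positive fraction as maturity.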